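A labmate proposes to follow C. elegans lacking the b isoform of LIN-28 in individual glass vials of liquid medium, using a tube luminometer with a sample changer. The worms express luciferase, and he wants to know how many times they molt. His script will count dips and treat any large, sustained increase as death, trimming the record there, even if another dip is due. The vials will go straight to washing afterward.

Recover and examine the head of every worm whose expected dip gives way to a rise, before washing its vial. Look for attached mouth cuticle or a torn pharynx, and check the vulva, since bursting also boosts light. In liquid assays of lin-28; lin-46 double mutants, a rise replacing the fourth dip accompanies failed pharyngeal cuticle shedding and need not mean immediate death. His strain shares that trace pattern, though its anatomy is unconfirmed, so trimming could erase an attempted molt. Have the script keep these records and mark them as suspected defective molts.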